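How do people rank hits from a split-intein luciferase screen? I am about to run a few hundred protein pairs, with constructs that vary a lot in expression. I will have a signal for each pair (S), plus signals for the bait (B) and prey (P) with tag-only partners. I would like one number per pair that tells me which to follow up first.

Use each pair's distance above a background line. Include dozens of presumed non-interacting pairs in the run, spread across your candidates' B × P range. Fit log S = α + β·log(B × P) to just those pairs, then rank candidates by log S − α − β·log(B × P), highest first.

Simply dividing by B × P assumes that β equals one. Background can climb much more slowly than that, so division can overcorrect, demoting well-expressed binders and gaining little over raw signal. Your own negatives reveal how much correction you need.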